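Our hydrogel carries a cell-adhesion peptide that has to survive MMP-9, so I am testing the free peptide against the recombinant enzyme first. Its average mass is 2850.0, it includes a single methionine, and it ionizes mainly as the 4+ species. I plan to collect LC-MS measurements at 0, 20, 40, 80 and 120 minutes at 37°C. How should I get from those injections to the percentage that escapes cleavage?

Each aliquot will hold up to three populations: untouched peptide, fragments, and full-length peptide that has picked up oxygen. The spectrometer separates them by mass, so the original ion loses signal to both cutting and oxidation. The oxidized share can climb toward one half in two hours, and all of it has escaped cleavage.

Put a stable internal standard in the reaction, withdraw time zero before adding MMP-9, and quench each aliquot with an equal volume of 0.5 M EDTA. Survey the 0 and 120 minute samples in full scan. Then monitor m/z 713.5 together with the oxidized forms you find, expected at 717.5 and 721.5, integrating each wherever it elutes.

Add these areas and divide by the standard's area. Your answer is 100 times that ratio divided by the time-zero ratio. Should the sum drift as oxidation increases, measure relative responses with deliberately oxidized peptide and divide each area by its response.

Do this for every time point instead of correcting with an enzyme-free blank. Oxidation may differ between enzyme preparations, for reasons that remain unclear, and a blank could miss it.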